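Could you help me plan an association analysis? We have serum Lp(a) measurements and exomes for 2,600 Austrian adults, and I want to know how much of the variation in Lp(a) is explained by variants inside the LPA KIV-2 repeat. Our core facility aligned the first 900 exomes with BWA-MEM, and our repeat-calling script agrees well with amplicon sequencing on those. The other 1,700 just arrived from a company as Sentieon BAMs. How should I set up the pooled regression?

The usual approach is to extract KIV-2 reads from each BAM, realign them to one unit, and adjust the regression for provider. However, the first alignment has already divided reads between KIV-2 and its nearly identical neighbors. Realignment cannot retrieve missing reads, intruders become false variants, and a provider covariate cannot repair the genotypes. Sentieon reimplements BWA-MEM, but your amplicon validation does not automatically cover it.

1. Obtain the company's FASTQs, or group each entire BAM by read name and convert it to paired FASTQ.
2. Remap all reads to the whole genome with your core's exact aligner, version, options, and reference.
3. Extract within strict repeat boundaries, keeping multimappers. In predicted KIV-2B noncarriers, omit that unit's first-exon region.
4. Realign to one unit, call variants, and check amplicon agreement by provider and subtype.
5. Only then regress Lp(a) on carrier status.

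Evidence on which upstream differences matter is thin. You can process a subset both ways, and skip the remaining remapping only if the calls match.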